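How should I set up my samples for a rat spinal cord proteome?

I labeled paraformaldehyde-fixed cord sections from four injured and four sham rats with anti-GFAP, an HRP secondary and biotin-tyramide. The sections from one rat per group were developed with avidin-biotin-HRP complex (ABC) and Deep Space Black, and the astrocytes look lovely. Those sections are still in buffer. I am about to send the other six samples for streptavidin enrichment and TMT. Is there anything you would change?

Samples like yours arise when HRP deposits biotin covalently on nearby proteins, and some tissue is then stained to show where it landed. That tissue often gets left out for fear that avidin blocks capture or precipitate hinders extraction. It can remain usable after hot SDS lysis, probably because avidin denatures and releases the biotin.

Send all eight. Using three rats per group instead of four widens your 95% confidence intervals by about 30%.

Sonicate each sample separately in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, then heat at 99 °C for an hour. Clarify, equalize protein, reduce, alkylate and dilute to 2% SDS for capture. Wash, digest on the beads and randomize the TMT channels.

Support for this is limited and comes from mouse brain with milligram inputs, so check it in your cord samples. The stained ones should join their own groups in PCA and a clustered heatmap. Also compare unnormalized totals and log ratios. If they shift consistently beyond the scatter among unstained rats, model staining as a covariate or exclude them.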